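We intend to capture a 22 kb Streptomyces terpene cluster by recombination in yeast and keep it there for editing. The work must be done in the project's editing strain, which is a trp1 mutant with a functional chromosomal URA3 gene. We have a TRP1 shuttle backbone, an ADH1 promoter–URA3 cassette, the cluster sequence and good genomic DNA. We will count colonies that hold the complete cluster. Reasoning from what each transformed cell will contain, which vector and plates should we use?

Plate on medium lacking tryptophan, with no 5-fluoroorotic acid (5-FOA), and use an ordinary vector with long homology arms. This follows from listing the cells that a transformation produces.

A cell may receive no vector, carry vector that has closed empty, or carry vector that has captured the cluster. Selection for TRP1 removes the first class. The other two both grow, and for difficult Streptomyces clusters the empty class can swamp the correct one.

In a host lacking functional URA3, those two classes can be separated. One places 1 kb arms outside a whole ADH1 promoter–URA3 cassette and cuts between promoter and gene. Reclosure restores URA3 and makes 5-FOA lethal, while capture removes the cell's only working copy.

Here, every cell has a working copy on a chromosome. Losing the cassette would protect none of them, and 5-FOA would kill correct clones along with empty ones. The cassette therefore contributes nothing, and PCR has to do the sorting. Long arms alone do capture some clusters, so the usual procedure is the right one.

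1. Choose a digest that leaves the cluster intact, and amplify about 1 kb from each boundary, with both arms on that same restriction fragment.
2. Clone the arms into the TRP1 backbone in their genomic order and orientation, with a unique restriction site between them.
3. Linearize the vector at that site.
4. Transform spheroplasts of the editing strain with the linear vector and digested genomic DNA.
5. Select for tryptophan prototrophy alone.
6. Screen colonies by PCR for the left end, the middle and the right end of the cluster. Empty vector also grows on these plates, so colony number does not measure capture.

Leave the cassette in the freezer, and take colonies with all three PCR products into editing.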